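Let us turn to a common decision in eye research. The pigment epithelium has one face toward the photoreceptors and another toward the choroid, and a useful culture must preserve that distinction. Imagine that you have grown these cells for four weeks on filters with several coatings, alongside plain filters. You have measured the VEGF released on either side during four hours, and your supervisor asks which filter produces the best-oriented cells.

To answer, look at how the cells have arranged their membranes. Take cultures matched for age and serum, fix them, and make frozen cross-sections. Stain for nuclei and bestrophin-1, a protein that normally occupies the basolateral membrane. Add up its basolateral fluorescence and divide by the area of that signal. Do likewise apically. The first number over the second is your polarity index, and you want it above one.

Average that index across donors and rank the filters. When filters differ no more than donors do, they have tied, and you can choose using resistance, epithelial appearance and how often cultures succeed.

Why go to this trouble when you already have VEGF? We expect it to emerge mostly underneath, yet within four hours, correctly oriented cells on a coating can yield just as much above, or more. Nobody has established why. Trust that ratio, and you may choose plain filters while throwing away excellent cultures. Measure VEGF when you want to understand secretion, but give it only a supporting role when ranking coatings for polarity.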